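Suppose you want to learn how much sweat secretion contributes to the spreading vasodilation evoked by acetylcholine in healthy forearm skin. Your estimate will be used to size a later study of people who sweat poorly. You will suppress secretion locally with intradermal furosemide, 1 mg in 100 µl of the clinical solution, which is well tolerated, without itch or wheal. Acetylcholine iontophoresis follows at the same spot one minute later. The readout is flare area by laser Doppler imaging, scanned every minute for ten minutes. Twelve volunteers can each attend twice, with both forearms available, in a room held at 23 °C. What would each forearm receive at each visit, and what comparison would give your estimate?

The needle and 100 µl of fluid reach the skin first, and both can provoke a flare that will still be developing a minute later. Clinical furosemide is also alkaline. An untreated arm would therefore mislead, and the comparison needs an equal injection of vehicle matched for pH and tonicity.

The drug then sits in the dermis at about 30 mM, reaching vessels and nerve endings as well as sweat glands. It could raise perfusion by itself, and the absence of itch or wheal does not exclude that, although results differ between labs on whether furosemide causes a flare of its own. The imager would count this as acetylcholine flare, potentially hiding a real reduction. Repeating furosemide against vehicle with the arms swapped would preserve that error, so the second visit is better spent measuring the injections without acetylcholine.

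Some drug enters the circulation, but 1 mg is unlikely to affect the opposite arm. Background sweating should be slight at 23 °C, and dilation from the current can be matched by applying it everywhere. Acetylcholine can, however, recruit glands beyond the injected patch through axon reflexes, so some secretion may escape suppression.

I would inject furosemide into one randomly chosen forearm and vehicle into the other, keeping those sides for both visits, a week apart. Both arms receive acetylcholine at one visit and its carrier alone, with identical current and timing, at the other, with six volunteers in each order. Using flare area averaged over the ten scans, subtract each arm's carrier response from its acetylcholine response. Your estimate is the corrected vehicle response minus the corrected furosemide response, calculated within each person. Check the extent of suppression with starch and iodine after scanning, and size the later study from the cautious end of the confidence interval. I am fairly confident this is the best use of four forearm sessions, but less sure the difference reflects secretion alone, since overlapping flares need not add and furosemide may alter nerve responsiveness.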